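An X-ray scan of a healing mouse skull is meant to show how much bone has grown. Most new bone forms on the inner surface, however, so a gene deletion reaching only the outer surface and cut edge can impair growth there while barely altering the scan's total.

An electrode beside a chinchilla's inner ear also reports a total, the summed currents of many sensory cells. Where neighbouring cells respond out of step, their currents largely cancel, and vigorous activity registers faintly. In both cases, adding unlike contributions conceals what each is doing.

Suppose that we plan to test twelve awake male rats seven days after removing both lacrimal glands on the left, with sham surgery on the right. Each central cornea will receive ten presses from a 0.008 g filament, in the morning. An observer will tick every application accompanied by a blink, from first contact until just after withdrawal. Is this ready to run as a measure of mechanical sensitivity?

The tick, like the scan and the electrode, merges distinguishable sources: blinks during pressure and blinks after release. A loss confined to the first can vanish as the bone deficit does, and an opposite change in the second can offset it as opposing currents do.

Here the error can go beyond concealment. At one week, dry eyes can blink less under pressure but so often on release that a reduced response looks like hypersensitivity. Because these parts are separated in time, the plan needs video before it runs.

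1. Film the tip and lids, holding each press for a consistent period.
2. Score a pressure blink when closure begins between contact and lift-off, even if it dislodges the filament.
3. Separately score any new closure immediately after removal.
4. Settle the timings on blinded pilot videos. A one-second hold and half-second release window are untested starting points.
5. Report pressure, release-only and combined percentages, taking pressure as the sensitivity score.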